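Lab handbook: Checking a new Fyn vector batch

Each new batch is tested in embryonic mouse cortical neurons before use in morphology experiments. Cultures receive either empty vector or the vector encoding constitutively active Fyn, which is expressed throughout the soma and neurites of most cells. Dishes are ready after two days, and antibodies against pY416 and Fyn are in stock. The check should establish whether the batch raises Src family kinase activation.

1. Use whole lysates. Surface enrichment matters when activation is confined near the plasma membrane, as can happen after Csk knockdown. This construct is active throughout the cell, so ordinary lysates will show its effect.
2. Harvest paired dishes in hot SDS buffer, which stops phosphatases quickly.
3. Blot equal, unsaturated loads for pY416, so that intensity tracks amount, and probe Fyn to confirm expression.
4. Normalize pY416 to total protein to correct for loading. Accept the batch if the signal reproducibly exceeds that of the empty vector.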